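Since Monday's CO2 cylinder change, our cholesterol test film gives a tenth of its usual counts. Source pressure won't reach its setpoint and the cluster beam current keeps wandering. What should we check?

Start with the gas supply. Low, unsteady pressure gives fewer, smaller clusters, which would explain both the wandering current and the lost counts. Turn off the source high voltage and check these in order:

- The delivery pressure may be too low. Confirm that the cylinder and isolation valves are open and the regulator matches its previous setting. A full CO2 cylinder reads about 57 bar at 20 °C.
- The new connection may leak. Pressurise the line, isolate both ends and watch the gauge for 15 minutes. If it falls, locate the leak and replace the seal, ventilating the room well.
- The cylinder may be wrong. Check the purity and that it is for vapour withdrawal, since a dip tube delivers liquid and can freeze the regulator. If so, close it and swap it.
- Air or moisture may have entered. Run three to five pump and purge cycles, following the manual.

The quickest test is to watch the regulator outlet with gas flowing. If it sags, suspect the cylinder or regulator. If it holds while source pressure stays low, suspect a downstream valve, filter or pressure controller. Try a known good cylinder, then call the engineer before touching the nozzle.

Once pressure holds, allow 30 to 60 minutes to settle, check cluster size and current, and compare m/z 369 counts per unit dose on a fresh spot.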